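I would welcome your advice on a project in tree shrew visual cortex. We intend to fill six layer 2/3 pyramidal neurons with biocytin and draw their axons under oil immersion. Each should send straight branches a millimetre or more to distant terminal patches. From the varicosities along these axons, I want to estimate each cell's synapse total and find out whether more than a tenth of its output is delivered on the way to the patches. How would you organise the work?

Keep two tallies at 100×: C for patch boutons, including the local patch, and L for swellings on the connecting branches, however small.

In adult cat primary visual cortex, peroxidase-filled superficial pyramidal cells form synapses at almost every patch bouton but at only about half their connecting swellings. The others hold mitochondria without vesicles, a difference your objective cannot resolve. Tree shrews and biocytin lie outside that evidence, so treat one synapse per varicosity as an assumption to check.

Calculate total output as C + wL and the share delivered en route as wL/(C + wL), running the weight w from 0.4 to 1. The total should barely move when L is small, but the share will move considerably.

Report both as ranges, and accept the answer for any cell whose share stays on one side of a tenth. For a cell that straddles it, re-section samples of patches and connecting branches at 60 nm for serial electron microscopy. Score each mapped swelling for vesicles and a postsynaptic density, and classify that cell using its measured fractions.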